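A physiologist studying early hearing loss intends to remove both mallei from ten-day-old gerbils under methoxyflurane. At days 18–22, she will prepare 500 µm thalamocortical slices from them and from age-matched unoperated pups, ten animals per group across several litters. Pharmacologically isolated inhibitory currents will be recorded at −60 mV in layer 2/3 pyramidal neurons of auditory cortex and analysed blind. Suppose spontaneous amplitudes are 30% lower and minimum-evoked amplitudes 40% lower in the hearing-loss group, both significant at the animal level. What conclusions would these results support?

Since your controls are unoperated, I would start with what only the operated pups receive. Methoxyflurane enhances GABA-A receptor function, lingers in fat and releases fluoride when metabolised, but its direct action will be gone well before 8–12 days, and kidney injury mainly follows prolonged exposure. Early anaesthesia, pain and separation from the mother can also affect cortical development, although chiefly when long or repeated. One short procedure would have to cause a lasting 30–40% loss of inhibitory amplitude to explain your result. That is much less likely than an effect of continuous sound attenuation across the onset of hearing.

The surgery could also make suckling uncomfortable and slow maturation. A setback large enough to matter should be evident in body weight and condition, and malleus removal normally spares the cochlea, so the main lasting change is conductive loss.

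Slicing cuts inhibitory axons, glutamate blockers remove excitatory drive to interneurons, and the pipette solution sets the chloride driving force at −60 mV. All of these shape the currents, but both groups share them. Hearing loss might shift native chloride levels, yet whole-cell dialysis should largely remove that difference, leaving conductance as the likely source of the smaller amplitudes.

Your results would support the conclusion that early conductive hearing loss weakens inhibitory synaptic input to layer 2/3 pyramidal neurons of auditory cortex by days 18–22. The smaller minimum-evoked currents indicate weaker putative single connections, and the spontaneous currents agree. They would not distinguish fewer postsynaptic receptors from reduced release or fewer contacts per axon, or show that the change persists into adulthood or affects perception. A sham group would formally exclude a contribution from the procedure, but I would expect it to resemble your unoperated pups.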